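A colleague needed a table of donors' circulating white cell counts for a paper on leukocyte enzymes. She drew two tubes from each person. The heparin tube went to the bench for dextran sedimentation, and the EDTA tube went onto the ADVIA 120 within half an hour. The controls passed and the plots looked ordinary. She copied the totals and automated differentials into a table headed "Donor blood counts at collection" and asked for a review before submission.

The table is sound as it stands. Dextran and an ADVIA in the same protocol do warrant a look at which sample was measured. When neutrophils go through isolation, they release myeloperoxidase, and an analyser that sorts cells by that enzyme can then assign some of them to the monocyte gate. An automated differential on such a suspension understates neutrophils and overstates monocytes.

Her readings, however, came from the EDTA tubes, which held fresh blood that never met dextran or a gradient. The cells were in the condition the analyser was designed for, and the processing of the other tube could not affect them. Her heading also describes exactly what she measured, namely the donors' blood at collection.

She should keep both the totals and the automated percentages. For each donor, the absolute count of a cell type is the total leukocyte concentration multiplied by its percentage and divided by 100. She can summarise those values across donors and state the instrument, anticoagulant and time to analysis. No extra microscopy or flow cytometry is needed for this table.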